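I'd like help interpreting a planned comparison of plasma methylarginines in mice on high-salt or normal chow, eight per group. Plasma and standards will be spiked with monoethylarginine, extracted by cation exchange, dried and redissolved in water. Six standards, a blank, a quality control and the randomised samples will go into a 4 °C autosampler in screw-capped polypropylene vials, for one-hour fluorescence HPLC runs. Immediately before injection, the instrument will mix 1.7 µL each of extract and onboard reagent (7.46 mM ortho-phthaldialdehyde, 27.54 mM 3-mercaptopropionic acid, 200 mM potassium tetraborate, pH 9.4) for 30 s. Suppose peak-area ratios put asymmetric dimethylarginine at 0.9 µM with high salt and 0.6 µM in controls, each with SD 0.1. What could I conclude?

Your asymmetric dimethylarginine (ADMA) travels with monoethylarginine from the moment you spike the plasma. Some may pass through the cation exchanger, stay on it or fail to redissolve, but these closely related molecules should be lost in similar proportions, leaving their ratio intact.

The next opportunity for loss is the wait, since 24 one-hour runs leave the last vial in the autosampler for about a day. Underivatised methylarginines are stable in a cold, cleaned-up extract, and the caps limit evaporation, which would not change the ratio anyway. The reagent's thiol can slowly oxidise, but it starts at nearly four times the ortho-phthaldialdehyde concentration, and a day at 4 °C should leave plenty. The fragile species is the fluorescent isoindole, which you make freshly with the same 30 s reaction for every injection. To create your result, ageing would have to lower ADMA by a third relative to its internal standard, and do so mainly in controls despite the randomised order. Any drift is more likely to be roughly a few percent, adding a little scatter.

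On the column, ADMA could merge with symmetric dimethylarginine or the internal standard. However, these are routinely separable in a run this long, and poor resolution would be visible in your standards. The symmetric isomer is also normally less abundant in mouse plasma, so slight overlap could hardly supply an extra 0.3 µM.

You could conclude that the high-salt diet raised plasma ADMA by about 0.3 µM, or 50%, under your conditions. With eight mice per group and an SD of 0.1, the 95% confidence interval for the difference is about 0.19–0.41 µM. The measurement does not tell you whether the rise reflects greater release from methylated proteins, slower enzymatic breakdown or altered renal handling.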